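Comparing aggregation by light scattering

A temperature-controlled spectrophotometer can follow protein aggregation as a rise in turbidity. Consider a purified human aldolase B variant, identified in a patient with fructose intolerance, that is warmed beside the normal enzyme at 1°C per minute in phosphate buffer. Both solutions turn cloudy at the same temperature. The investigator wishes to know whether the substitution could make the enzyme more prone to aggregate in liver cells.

Most people would first add replicates or slow the ramp to resolve a small shift. Neither step supplies what the cuvette lacks. Cytoplasm is crowded with macromolecules that promote self-association, and a variant can behave normally in dilute solution yet aggregate early when space is restricted.

Run four sets of cuvettes, with each enzyme in buffer alone and in buffer containing 30% (w/v) Ficoll 70. Keep protein concentration and ramp rate identical, use at least three replicates, and subtract a protein-free blank for each medium. Define the aggregation onset in the same way throughout.

Calculate ΔT = onset(variant) − onset(normal) in each medium, followed by ΔT(Ficoll) − ΔT(buffer), with confidence intervals. A negative result means that Ficoll selectively disadvantages the variant. The normal enzyme in Ficoll is essential, since its onset may also move.

Evidence is too sparse to predict the size of any shift. Titrate Ficoll and compare dextran and sucrose before crediting crowding itself. These measurements describe aggregation of already folded enzyme and leave folding within liver cells untested.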